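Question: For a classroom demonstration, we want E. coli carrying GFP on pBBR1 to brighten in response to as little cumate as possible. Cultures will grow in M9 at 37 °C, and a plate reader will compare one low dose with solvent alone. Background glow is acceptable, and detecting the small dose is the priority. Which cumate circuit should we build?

Best answer: You're choosing a switch for sensitivity, and a regulator that responds more readily can also repress less firmly. That spoils experiments that need a silent off state or many intermediate levels. With cumate on pBBR1, the evolved repressor's S110G and A171V substitutions increase leak and narrow the titration range, which is why such experiments call for restoring Ser110 and Ala171.

Your demonstration needs neither property. It tolerates background and uses one small dose, where the evolved repressor's earlier response is an advantage. Use the standard P_CymRC and CymR^AM pair unchanged. Try a few micromolar cumate first, and compare blank-corrected fluorescence per blank-corrected OD600 with the solvent wells.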